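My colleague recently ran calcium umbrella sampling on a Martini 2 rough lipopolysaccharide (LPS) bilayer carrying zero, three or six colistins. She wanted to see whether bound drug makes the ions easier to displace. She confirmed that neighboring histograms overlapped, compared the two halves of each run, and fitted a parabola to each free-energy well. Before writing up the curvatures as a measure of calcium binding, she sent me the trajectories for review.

Her checks are sensible, but a frozen patch could pass them all. In this force field, drawing calcium out can lock the headgroups and their water in place, and extra colistin lowers the depletion required. A steeper well with six peptides might reflect that change even if the drug really eases displacement.

I asked her to return to the final microsecond of every window and plot separate time-averaged lateral densities for calcium, LPS core and headgroup water. Crisp water spots are the strongest warning, as LPS is sluggish regardless. She should also plot average lipid A phosphate root mean square fluctuation against calcium density, using unbiased, drug-free LPS as her reference. Falling fluctuations with sharpening maps identify the onset, and early versus late blocks show its timing.

Curvatures should be interpreted only where all three systems move freely. If there is no such region, or steepness tracks freezing, she should say the causes cannot be distinguished. Because freezing is only a suspected artifact, I also recommended atomistic runs with and without colistin, screened likewise.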